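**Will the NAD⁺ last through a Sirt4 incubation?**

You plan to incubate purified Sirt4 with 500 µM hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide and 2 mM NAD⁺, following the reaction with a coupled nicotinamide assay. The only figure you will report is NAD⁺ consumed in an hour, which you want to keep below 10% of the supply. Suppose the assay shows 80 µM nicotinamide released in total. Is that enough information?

Yes. Each nicotinamide released represents one NAD⁺ cleaved, whatever happens to the peptide.

Trouble with this enzyme and substrate arises when nicotinamide is reported as deacylated peptide, because release is two to three times the conversion measured by mass spectrometry. Your figure concerns the cofactor alone, so it holds whichever explanation for that difference is right.

Handle the reading in the usual way. Convert the signal with a nicotinamide standard curve, allowing for the starting reading and any drift from the detection reagents. Then divide nicotinamide released by the initial NAD⁺ concentration. Use total release for this purpose, since background cleavage also draws on the supply. Subtract the no-peptide reaction only if you also want the peptide-dependent share.

With the supposed reading, 80 µM divided by 2,000 µM is 4%, leaving 1.92 mM NAD⁺. That is comfortably within your limit. Report 80 µM NAD⁺ consumed in the hour, and keep the starting concentration at 2 mM.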